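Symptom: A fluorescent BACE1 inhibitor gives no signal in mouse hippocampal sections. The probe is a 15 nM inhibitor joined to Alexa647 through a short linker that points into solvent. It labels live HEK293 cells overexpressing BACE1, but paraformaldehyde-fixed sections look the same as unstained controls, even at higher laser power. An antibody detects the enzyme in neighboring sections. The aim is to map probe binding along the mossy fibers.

Likely cause: The dye may have weakened binding. It is about as large as the inhibitor and forms part of the ligand, even on an exposed linker. An Alexa647 conjugate can be a hundredfold less potent than its rhodamine counterpart, staining live overexpressing cells yet failing after fixation. More laser power cannot recover probe that has washed away.

Remedy: Remake the probe with the sulfonated rhodamine Alexa488, despite the greater autofluorescence. Alexa568 is a second choice, with possibly poorer tissue contrast. This preference rests on little evidence, so measure the parent and both old and new conjugates in one activity assay. Include probe-only wells to correct for dye fluorescence.

Try 100 to 300 nM for 15 minutes at room temperature on fixed and unfixed cells, then titrate on your sections. If only unfixed samples stain, label before fixing.

Confirmation: Signal should disappear in knockout tissue and after preincubation with about 2 µM unlabeled inhibitor.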